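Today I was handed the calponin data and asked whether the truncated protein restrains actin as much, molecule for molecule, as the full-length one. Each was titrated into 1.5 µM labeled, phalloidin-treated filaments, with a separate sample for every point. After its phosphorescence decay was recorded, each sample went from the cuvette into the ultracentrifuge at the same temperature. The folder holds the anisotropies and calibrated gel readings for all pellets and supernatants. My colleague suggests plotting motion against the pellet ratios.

A rushed answer would compare the two plateaus and mistake them for effects per molecule, although one protein might reach its plateau with far fewer molecules attached. I need an occupancy axis, as my colleague says.

Can I trust this one? I would hesitate if it came from Kd and Bmax obtained with more concentrated actin. Such constants can mispredict binding in dilute samples, for just one member of a pair, and allowing for depletion does not rescue them. But these pellets came from the cuvettes themselves, for both proteins at every point. They already tell me what was bound under the conditions of the measurement, so I will use them as proposed.

First I will take the molar ratio of calponin to actin in each pellet as v. Then I will convert that sample's initial and final anisotropies, r0 and r∞, using θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].

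Next I will plot this angular amplitude against v and fit each protein to θ(v) = θsat − (θsat − θ0)(1 − v)^n, with θ0 for actin alone and θsat for saturation. The exponent tells me roughly how many protomers feel one bound calponin. Unless that curve plainly beats a line, I will make no claim of cooperativity.

My table needs one column for θ0 − θsat and another for n. Multiplying them answers the question about each molecule on a sparsely decorated filament, while keeping them apart shows whether truncation changes the depth of the restriction or its reach.

Before attributing anything to single filaments, I will look for bundles by turbidity and by FRET between separately labeled filaments, including a 20 mM MgCl2 positive control. A flat FRET signal alone would leave loose bundles possible. Then I can write it up.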